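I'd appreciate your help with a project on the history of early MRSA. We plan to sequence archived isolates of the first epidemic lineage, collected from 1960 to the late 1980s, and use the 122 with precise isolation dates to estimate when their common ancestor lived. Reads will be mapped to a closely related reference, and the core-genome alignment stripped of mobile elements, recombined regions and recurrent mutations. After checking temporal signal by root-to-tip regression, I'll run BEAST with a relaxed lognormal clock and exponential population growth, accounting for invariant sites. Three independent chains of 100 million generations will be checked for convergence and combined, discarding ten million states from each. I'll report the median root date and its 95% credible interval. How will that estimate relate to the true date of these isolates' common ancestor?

Tip dating assumes that each genome stopped changing on its isolation date, so storage is the first thing I'd consider. Frozen or freeze-dried cultures effectively do stop, whereas decades in stabs or repeated subculture can add mutations. S. aureus accumulates roughly three core substitutions a year, so the few gained through ordinary handling amount to a year or two. A large distortion would need many isolates to carry tens of extra changes. That is unlikely in a properly preserved collection, and storage records and root-to-tip residuals should expose it.

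Exponential growth is also an imperfect description of a lineage that expanded and then declined. However, nearly three decades of sampling should supply dozens of substitutions along a lineage, and your earliest isolates probably lie fairly near the root. The sequences should therefore constrain the date more than that prior does, which a skyline run can confirm.

Given clear temporal signal and convergence, I'd expect the median to fall within several years of the true common ancestor, with the credible interval a reasonable guide to the uncertainty. Report it as the ancestor of these 122 isolates. Acquisition of mecA could be earlier, and a root before methicillin's introduction in 1959 would not itself indicate an error.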